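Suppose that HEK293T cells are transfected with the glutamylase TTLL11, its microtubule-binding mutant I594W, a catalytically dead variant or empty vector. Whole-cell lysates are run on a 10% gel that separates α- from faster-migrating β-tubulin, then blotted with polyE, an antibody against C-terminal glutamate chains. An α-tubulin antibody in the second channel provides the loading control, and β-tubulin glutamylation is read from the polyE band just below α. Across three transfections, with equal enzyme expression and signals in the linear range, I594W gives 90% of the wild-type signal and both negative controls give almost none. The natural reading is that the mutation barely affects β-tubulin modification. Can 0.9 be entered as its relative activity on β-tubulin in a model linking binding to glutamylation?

The negative controls tie the signal to TTLL11 catalysis, while equal expression, a loading control and linear detection remove the common blotting objections. The remaining issue is whether the band ratio measures relative activity.

One concern is band assignment. The gel separates ordinary α- and β-tubulin, but added glutamates change mobility, and heavily modified β-tubulin could move up into the α position. The band below α would then omit the most modified product, preferentially in the more active sample. An α-tubulin antibody cannot reveal this, and the negative controls contain almost no product to shift. Wild-type modification could therefore be undercounted.

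Even with correct assignment, there is a more basic difficulty. The blot records product accumulated during overexpression, set against deglutamylation and tubulin turnover. If accessible sites become largely modified, a much slower enzyme can reach nearly the same endpoint. PolyE also recognises chains above a minimum length without counting their glutamates, so further elongation may add little signal. Linear detection shows that the blot is unsaturated, but says nothing about saturation of the reaction in the cells. High enzyme concentration can additionally compensate for weak microtubule binding, concealing the very dependence the model is meant to describe.

Saturation has not been demonstrated, but nothing stated excludes it. A nearly normal enzyme and one several times slower could both give 90% in all three transfections, with opposite implications for the model.

The value 0.9 should therefore not be entered as relative activity. It describes only the relative polyE signal in that band under these expression conditions. I recommend deriving the parameter from initial rates on microtubules at matched, limiting enzyme concentrations, with the product located by a β-tubulin antibody whose epitope lies outside the modified tail.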